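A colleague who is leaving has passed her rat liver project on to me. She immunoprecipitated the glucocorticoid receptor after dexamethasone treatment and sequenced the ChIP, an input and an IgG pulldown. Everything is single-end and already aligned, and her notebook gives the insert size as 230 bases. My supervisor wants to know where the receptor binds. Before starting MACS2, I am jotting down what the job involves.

My instinct is to supply the input and consider the result clean. But that makes MACS2 stop using the ChIP's own 10 kb neighborhood as background. Wherever the input falls short of the true background, an unremarkable stretch could pass as a peak.

So I need three runs: input, IgG and no control. All get the same genome size, artifact filtering and `--nomodel --extsize 230 -q 0.05`, since an underestimated fragment length could inflate the counts too. I'll distrust a control that gives several times more calls, and rerun at `-q 0.01` to see how many are marginal.

Overall quality scores won't settle this, because the strong common sites will carry them. I'll separate shared peaks from those unique to each run, then measure summit-to-flank coverage and response element frequency against matched random regions. A control earns its place by adding convincing sites or clearing artifacts. If the controls mostly add featureless, motif-poor stretches, I'll use the no-control list and delete sites with clear control pileups.

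I can't predict the winner, as the evidence is scant. I'll confirm that Tat and Per1 survive and report every run's count.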